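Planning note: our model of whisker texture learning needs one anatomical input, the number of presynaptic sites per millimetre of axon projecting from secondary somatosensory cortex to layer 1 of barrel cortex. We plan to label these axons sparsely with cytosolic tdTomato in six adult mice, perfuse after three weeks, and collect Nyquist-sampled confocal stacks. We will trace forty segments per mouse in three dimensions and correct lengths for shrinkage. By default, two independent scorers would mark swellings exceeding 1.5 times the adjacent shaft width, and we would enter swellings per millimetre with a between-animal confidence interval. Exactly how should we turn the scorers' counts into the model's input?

I could average the two scorers, divide by corrected length and take the mean of six mice. That gives swellings per millimetre, but my model needs presynaptic sites, so I would be assuming that each swelling holds one site and that the shaft between swellings holds none.

The denominator looks sound, since three-dimensional tracing avoids foreshortening and shrinkage is corrected. Sparse labelling limits confusion between axons, and a between-animal interval avoids treating 240 segments as independent. Two scorers will expose inconsistent judgement, although they could agree perfectly on the wrong objects.

Could an axon with few swellings actually be rich in synapses? Thin cortical axons are around the confocal resolution limit or below it, which Nyquist sampling does not change. With roughly 250 nm of blur, a 100 nm shaft that doubles to 200 nm appears only about 1.2 times wider, so I would miss that bouton. Synapses also occur on barely thickened shaft, and one large bouton can carry several active zones. In the other direction, a mitochondrion or fixation beading can produce a swelling without a synapse, though published results differ on how far swellings and synapses diverge. I have no reason to expect these errors to cancel in this projection, and because all six mice share them, my interval would not reveal the bias.

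A vesicle marker would help, but it would also label transport packets and merge neighbouring sites. I need active zones counted along the same axons that were scored, including their smooth stretches.

Entering the raw density therefore risks a precise but biased value for the model's only anatomical input. I will reconstruct a random subset of scored segments from several mice by correlative serial electron microscopy, and divide all presynaptic sites found by the swellings scored on those same lengths. I will multiply each mouse's scorer-averaged swellings per corrected millimetre by that ratio and enter the six-mouse mean, with an interval carrying both animal and calibration uncertainty.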